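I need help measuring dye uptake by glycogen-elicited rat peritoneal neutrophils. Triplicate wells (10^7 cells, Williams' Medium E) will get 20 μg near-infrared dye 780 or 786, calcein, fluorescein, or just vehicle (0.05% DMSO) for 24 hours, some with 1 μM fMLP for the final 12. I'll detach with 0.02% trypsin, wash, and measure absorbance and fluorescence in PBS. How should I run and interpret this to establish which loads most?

These dyes differ in brightness and molecular weight, so compare moles per cell. Wash until the supernatant reads blank, count recovered cells and check viability, since many neutrophils become apoptotic by 24 hours. After your PBS readings, solubilise an aliquot to disperse dye aggregates and relieve quenching. Read it against that dye's standards in matching lysate, subtracting vehicle-cell and cell-free dye blanks.

Could accumulated dye alter the response to fMLP? That would matter if you were using labelled cells to report normal neutrophil function. Here you are measuring how much dye they retain, so any such effect is part of the result, and the unstimulated wells give the ranking independently of fMLP.

Report pmol per million cells and percentage of dose retained, separately with and without fMLP. Assuming these are IR-780 and IR-786, both are lipophilic cations that accumulate in membranes and mitochondria, whereas fluorescein washes out and free calcein barely enters. Expect the two near-infrared dyes to load most, with your calibrated values deciding between them.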